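On a short DNA fork with standard biotin-dT, a single streptavidin-type roadblock bound to the lagging strand before CMG helicase can halve unwinding. Anyone who pre-binds it may wrongly conclude that it stops the moving helicase. The loss arises because the roadblock is present during loading. It probably obstructs CMG binding, although CMG might instead bind normally in an unproductive state.

Load CMG first, which removes the inhibition either way, at the cost of a binding control:

1. Incubate 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C.
2. Add traptavidin, a tighter-binding streptavidin variant, using a pilot gel shift to find a saturating amount and time.
3. Add an equal volume of 5 mM ATP mix containing excess free biotin, and incubate for 10 minutes at 30°C.
4. Confirm on a gel that the roadblock-bound fraction matches a reaction without free biotin, showing that binding preceded unwinding.

When challenged with free biotin, streptavidin also comes off internal biotin-dT in duplex DNA without any helicase, while staying on single strands. This can mimic displacement or bypass. Put a PEG4 spacer between biotin and base to greatly reduce this loss, though some still occurs at 50°C. Traptavidin is a workable alternative on standard biotin-dT, but does not solve the loading problem. For long time courses, attach streptavidin covalently by incubating azide-modified fork with 7 mg/ml DBCO-streptavidin for three hours at 37°C. This prevents release, but requires extra purification and rules out loading CMG first.

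The order effect holds for fly and yeast CMG with traptavidin on a 50-bp fork. Linker length and distance from the junction might well change it, so its size shouldn't be assumed elsewhere. For any helicase, however, endpoint yield combines loading with translocation. With a similar fork or another helicase, load first by default, and add a few control lanes.

Run roadblock-free, roadblock-first and helicase-first reactions together, with the modified strand labeled. Include a helicase-free biotin challenge of the duplex at the assay's temperature and duration. If the roadblock falls off, change the attachment. If both orders inhibit, use a single-turnover time course and a melting assay before calling the block steric, because proteins can also stabilize the duplex.

Pre-binding is fine once you have shown that a retained roadblock leaves unwinding unchanged, as can happen with lagging-strand streptavidin on a PEG4 spacer or a long covalent tether. It is also fine when you watch individual helicases reach a roadblock far from the loading site. Keep pre-binding in those cases, and otherwise load the helicase first.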